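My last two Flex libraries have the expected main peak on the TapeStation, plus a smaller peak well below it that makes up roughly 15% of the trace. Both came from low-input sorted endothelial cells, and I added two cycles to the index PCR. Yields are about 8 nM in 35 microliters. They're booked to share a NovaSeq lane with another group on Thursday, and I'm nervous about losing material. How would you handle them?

I'd do one more 1.0x SPRIselect cleanup on each. The small peak is probably primer or adapter dimer, which clusters preferentially and could cost both groups reads. You have about 280 fmol each, so even losing half should leave enough, but confirm the facility's minimum.

Clean one first. Add 35 microliters of beads to a measured 35 microliters, wash twice with fresh 80% ethanol, avoid overdrying and elute in 20 microliters of EB. Don't lower the ratio, because Flex libraries are short, and save the supernatant until you've confirmed recovery.

Recheck on the TapeStation, aiming for under 1% dimer, and quantify by qPCR before pooling. If the peak persists, combine your two libraries, provided their indexes differ, and clean once more, or ask the facility for Pippin size selection.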